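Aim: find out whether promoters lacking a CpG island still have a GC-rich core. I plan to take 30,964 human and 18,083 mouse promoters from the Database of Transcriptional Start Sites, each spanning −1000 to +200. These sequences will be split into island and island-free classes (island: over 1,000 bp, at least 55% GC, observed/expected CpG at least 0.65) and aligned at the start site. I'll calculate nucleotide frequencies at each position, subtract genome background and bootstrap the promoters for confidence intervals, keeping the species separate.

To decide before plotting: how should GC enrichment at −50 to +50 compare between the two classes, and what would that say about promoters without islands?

I first need to know what will land in the island-free class. An island must exceed 1,000 bp, yet each sequence is only 1,200 bp long and stops at +200. Many real promoter islands are only several hundred bases long, and longer ones often extend well beyond +200. Both can fail this test while covering the core. Mouse islands tend to be shorter, so the leakage may be worse there.

Is it enough to matter? Roughly 60–70% of human promoters are CpG-rich. If, for illustration, 35% of all promoters pass my cutoff, about half of the remainder would still be CpG-rich. With their cores near 65–70% GC and a genome background near 41%, they would lift the class average by roughly 10–15 points even if truly island-free cores had no enrichment. That is as large as the effect I am seeking, and bootstrapping would only put tight intervals around the mixture.

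I therefore expect both classes to show GC enrichment at −50 to +50, with the island class higher and broader and the other showing a lower, more localised peak. That would not establish that promoters without islands have a GC-rich core, although some may. I would call islands on longer genomic sequence, exclude from the island-free class anything overlapping even a permissive island (200 bp, 50% GC, observed/expected 0.6), and keep intermediate promoters separate. A core peak persisting above those promoters' own flanks would support the claim, and I expect it to be considerably smaller.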